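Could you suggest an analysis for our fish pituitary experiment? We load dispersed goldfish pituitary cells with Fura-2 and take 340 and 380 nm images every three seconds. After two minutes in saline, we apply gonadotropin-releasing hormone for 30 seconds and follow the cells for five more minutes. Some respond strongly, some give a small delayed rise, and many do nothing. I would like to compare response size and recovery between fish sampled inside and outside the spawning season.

Most people would take the ratio, subtract its starting level, and trust the division to have dealt with dye fading. However, the two signals can weaken at different rates, leaving a trend in the ratio. A downward trend trims peaks and shortens recovery, and an upward one inflates both. Your small delayed responses are particularly exposed, and differences between imaging sessions could pass for a seasonal effect. You will need to measure the trend in each recording.

Start with your 40 saline frames. That is a reasonable baseline if the light settings never changed, but pituitary cells can be spontaneously active, so inspect it. Where it contains such activity, the correction will be unreliable.

Register the images, take off the background, and compute ratios. Pool the cell-covered pixels into one low-noise trace.

Now comes the essential part. Fit D(t) = a·exp(−bt) to the saline period and nothing else, permitting b to be negative or positive. Resist pinning the curve to the last minute. Calcium may well still be high then, and the fit would absorb the slow recovery you want to study. Carry D forward through the recording and multiply every cell's ratio by D(0)/D(t). You can omit this if the projected change is insignificant next to even your smallest responses.

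Afterward, zero each cell on its corrected saline mean, excluding points outside two standard deviations. Find the peak A at time tp and fit the return with A·exp[−(t − tp)/τ]. The rate constant is 1/τ, and A/τ gives the initial recovery rate. If the residuals reveal a plateau, add an offset while keeping the drift correction.

Finally, put your nonresponding cells to work. They should be level from beginning to end, as should everyone's baseline before the hormone. Treat long τ values from faint or weak responders skeptically, and rerun the seasonal comparison across the plausible range of each b to see whether your conclusion holds.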